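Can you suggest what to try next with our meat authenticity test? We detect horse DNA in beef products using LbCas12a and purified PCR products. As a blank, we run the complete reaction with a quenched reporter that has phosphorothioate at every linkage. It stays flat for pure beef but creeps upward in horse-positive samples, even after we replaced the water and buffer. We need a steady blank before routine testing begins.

Fully phosphorothioate reporters are still substrates for activated LbCas12a, as are fully 2′-O-methyl ones. Horse DNA switches the enzyme on, so your creeping blank probably reflects real detection. Replace it with a reporter containing locked nucleic acid at every nucleotide, since a few locked positions only slow or relocate cleavage. Results elsewhere are inconsistent, so test the replacement beside plain DNA, with and without horse target, for longer than your assay. Accept it if target brightens only the DNA reporter and a urea gel shows the locked strand intact.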